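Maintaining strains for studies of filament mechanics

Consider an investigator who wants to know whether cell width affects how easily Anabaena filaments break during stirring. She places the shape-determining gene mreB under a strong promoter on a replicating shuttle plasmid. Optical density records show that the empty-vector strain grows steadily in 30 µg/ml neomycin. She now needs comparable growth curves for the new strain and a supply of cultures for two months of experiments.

The antibiotic dose must be established afresh for this strain. When a plasmid expresses a protein that is harmful in excess, the sustainable dose may be only about a tenth of what the empty-vector strain tolerates. The likely reason is that stronger selection favors cells with more plasmid copies, which then make lethal amounts of protein. Halving the dose, or even dividing it by five, may therefore save nothing.

Call the empty-vector dose C. Include low-dose plates as a precaution when recovering the strain, and begin liquid cultures near C/15, here 2 µg/ml, with a reserve at a lower dose. Prepare twofold dilutions from C to C/32, here 30 down to about 0.9 µg/ml. Inoculate a parallel set with plasmid-free cells, since the lowest concentrations may fail to select. Repeat the exercise for each host background, because a host with less endogenous protein may tolerate more antibiotic.

The decisive test is survival through several subcultures. Initial growth can overstate the sustainable dose roughly fourfold, so a single growth curve cannot settle the matter. At every transfer, centrifuge a sample and examine the liquid above the pellet. A blue or pink tint comes from escaped phycobiliproteins and indicates lysis.

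Adopt a concentration at which the strain regrows repeatedly, stays intact and keeps its plasmid. Where plasmid-free cells also survive, rely on early passages and frequent plasmid checks. Returning to a lytic dose would only destroy the culture.

Then grow both strains at the chosen concentration and compare MreB by immunoblot, since a retained plasmid does not guarantee extra protein. Use this matched control for the breakage measurements as well.

These ratios rest on limited experience, chiefly with BolA in Fremyella diplosiphon, and neither the mechanism nor suitable plate doses have been established. The dilution series reveals the local threshold. Harmless proteins may need no reduction, and the reasoning does not extend to fully segregated chromosomal insertions.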